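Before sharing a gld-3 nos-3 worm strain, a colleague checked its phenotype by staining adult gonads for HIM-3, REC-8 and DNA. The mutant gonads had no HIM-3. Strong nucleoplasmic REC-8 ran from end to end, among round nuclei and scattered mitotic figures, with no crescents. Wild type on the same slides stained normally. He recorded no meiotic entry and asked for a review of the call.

His call is sound. An empty HIM-3 channel deserves suspicion when the other channels point toward meiosis, with a fall in nucleoplasmic REC-8 and a zone of crescents. That happens in gld-1 gls-1, where losing two RNA regulators leaves HIM-3 undetectable although cells enter meiosis. Such a disagreement needs an independent marker, such as phospho-SUN-1.

These gonads show no disagreement. REC-8 remains nucleoplasmic along their whole length, and the nuclei never take on meiotic shapes. Both observations indicate continued proliferation without relying on HIM-3, and they match the established phenotype of gld-3 nos-3. The strong REC-8 signal also shows that antibody reached the mutant tissue, while wild type shows that the HIM-3 reagent worked.

He should finish as usual, marking each gonad negative when nucleoplasmic REC-8 persists throughout and both meiotic morphology and HIM-3 are absent. The record should give the animals' age, the number scored, the fraction with entry and the three stains. No further staining is needed before he shares the strain.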